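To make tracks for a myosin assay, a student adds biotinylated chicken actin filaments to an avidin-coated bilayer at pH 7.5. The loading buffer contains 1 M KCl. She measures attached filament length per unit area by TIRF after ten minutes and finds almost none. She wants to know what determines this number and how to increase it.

Inferring weak biotin binding would confuse affinity with access. Early coverage scales roughly as concentration × time × exp(−U/kT), where U is the energy cost of approach and kT is thermal energy. Positive avidin attracts negative actin, lowering U. That attraction's range is about 0.3/√I nm for molar ionic strength I, so high salt largely removes it. Therefore, load avidin at 50 mM KCl. Acidic native streptavidin reverses the sign and needs 0.5–1 M, while neutravidin permits either. This argument is qualitative, so check a salt series, testing specificity separately with biotin-blocked linker.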